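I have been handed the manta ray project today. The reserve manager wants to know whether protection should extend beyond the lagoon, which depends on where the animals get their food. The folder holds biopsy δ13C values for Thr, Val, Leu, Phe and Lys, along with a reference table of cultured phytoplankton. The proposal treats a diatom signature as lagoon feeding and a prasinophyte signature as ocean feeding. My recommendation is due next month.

The natural first move is to trim the reference table to match the biopsies and classify the rays. But that would remove isoleucine, and without it diatoms and prasinophytes may be indistinguishable. I could probably have spared lysine. As things stand, I might call ocean feeders lagoon feeders and recommend too small a reserve.

Only one library supports this worry, so I will check ours. I'll fit linear discriminant models to the cultures with all six compounds and with our five, each time subtracting the sample's panel mean and dropping one redundant column. Then I'll count cross-validated mistakes between those two algae, since the overall score could hide them.

If they merge, I need isoleucine from leftover biopsy tissue. Pooling them would be honest but would say nothing about the boundary. Without tissue, I could train on zooplankton from known lagoon and ocean sites, adding Phe and Lys δ15N if those values exist for the rays too, and validate that model. Until one route works, I won't base a boundary on these labels.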